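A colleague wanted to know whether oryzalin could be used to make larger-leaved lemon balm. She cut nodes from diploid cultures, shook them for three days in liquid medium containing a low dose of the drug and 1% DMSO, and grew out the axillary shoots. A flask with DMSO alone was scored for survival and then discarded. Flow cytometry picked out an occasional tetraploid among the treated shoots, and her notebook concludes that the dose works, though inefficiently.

That conclusion needs the flask she discarded. Shaking with solvent can itself yield tetraploids and mixoploids, even in axillary shoots from diploid stock. Evidence on how often is thin, but it could explain a yield of a few percent. She should repeat the treatment beside an equally large, identically handled DMSO-only group, screen both by flow cytometry, and subtract the control's tetraploid yield from the treated yield. Oryzalin earns credit if the confidence interval for that difference lies above zero. Meanwhile, her notebook should say that tetraploids were recovered and the drug's contribution is unknown.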